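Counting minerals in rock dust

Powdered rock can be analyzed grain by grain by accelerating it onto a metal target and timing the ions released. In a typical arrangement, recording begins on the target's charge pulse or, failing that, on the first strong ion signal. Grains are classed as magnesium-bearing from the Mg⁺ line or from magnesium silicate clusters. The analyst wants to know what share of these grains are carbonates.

A recording started by Mg⁺ omits that line. Silicates may still qualify through their clusters while carbonates vanish from the class, so dividing by the whole class can understate them. This loss needs confirming on each instrument. Trim charge-triggered spectra just past Mg⁺ and classify them again. If carbonates drop out preferentially, use only the N charge-triggered magnesium-bearing spectra, count the k carbonates among them, and report k/N with a binomial interval. This assumes that both minerals trigger on charge equally readily, so also give the pooled share as a low estimate.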